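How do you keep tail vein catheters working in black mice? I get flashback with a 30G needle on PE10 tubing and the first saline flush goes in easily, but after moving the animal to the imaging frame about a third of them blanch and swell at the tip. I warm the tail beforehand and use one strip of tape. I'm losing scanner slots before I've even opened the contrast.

Most likely the needle is cutting through the vein or backing out during the move, since one strip of tape lets it pivot. If possible, cannulate with the mouse already in the frame.

Otherwise, advance 2 to 3 mm past flashback, glue the entry with tissue adhesive, splint the tail and tape a slack loop of tubing separately. Move mouse and syringe together on one tray.

Flush 20 µL of saline after taping and again after moving. Swelling before the move suggests shallow placement or wall damage, while swelling only afterwards points to tugging. Start distally so you can retry higher up.

If failures continue, switch to a flexible mouse tail vein catheter, which leaves no sharp tip inside.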